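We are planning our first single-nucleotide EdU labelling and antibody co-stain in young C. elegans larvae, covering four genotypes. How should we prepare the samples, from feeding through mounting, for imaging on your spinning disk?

I'd feed EdU-labelled bacteria, freeze-crack and fix the larvae, then do the antibodies before the click reaction. Pilot this on wild type, including no-EdU and no-primary controls, before running all four genotypes together.

- Grow thymidine-requiring E. coli MG1693 for about 24 hours in supplemented M9 with 20 µM EdU and 0.5 µM thymidine. Concentrate and seed onto peptone-free plates.
- Bleach, hatch overnight and feed a few thousand L1s per genotype. Starved L1s need several hours to resume replication, so try 4 to 6 hours on ordinary food at 20°C, then 2 to 4 hours on EdU. Feed EdU throughout if you want every cell that has replicated.
- Wash three times in M9 with 0.01% Triton to remove labelled bacteria, then rinse in water.
- Settle the larvae on poly-L-lysine slides, gently compress under a coverslip, freeze on a metal block in dry ice for 10 minutes and flick the coverslip off.
- Fix in methanol at -20°C for 5 minutes, then 2% formaldehyde for 10 minutes. Wash in PBS with 0.1% Tween.
- Block in 1% BSA for 30 to 60 minutes. Apply primary overnight at 4°C and secondary for 2 hours at room temperature, washing three times after each.
- Click for 30 minutes in the dark with freshly mixed cocktail, then wash well.
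- Stain with 1 µg/mL DAPI and mount in antifade under a sealed #1.5 coverslip.

Alexa Fluor 488 for the antibody and 647 for EdU separate well, provided the instrument has 405, 488 and 640 nm lines, so confirm those when booking. Start with a 60x or 100x oil objective and 0.3 µm steps, keeping settings identical across genotypes. Copper damages GFP fluorescence, so detect any reporter with anti-GFP.

If your epitope dislikes methanol, use formaldehyde followed by Triton after cracking. If too many larvae fall off, try brief SDS-DTT and pronase permeabilisation in tubes before fixing. L1s of different strains can need very different pronase times, so check a drop from each tube every few minutes and stop it when fragments and single cells start to increase. Check that the genotypes develop at similar rates, since a delay can look like reduced replication.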